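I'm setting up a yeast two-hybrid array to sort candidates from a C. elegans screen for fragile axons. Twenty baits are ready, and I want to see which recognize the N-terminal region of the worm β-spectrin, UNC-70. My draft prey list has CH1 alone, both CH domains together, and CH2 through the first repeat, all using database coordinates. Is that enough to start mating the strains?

A prey reports only the binding sites it leaves accessible, and an intact domain can carry its own inhibitor. In mammalian β-spectrins, the first CH2 helix can keep an interaction barely detectable even with CH1 gone.

Locate that helix in UNC-70 by alignment, and add a prey running from just after it through the first repeat. Screen it beside your otherwise identical intact-CH2 prey over a 3-aminotriazole gradient. Applying this to worms is an extrapolation, so keep both, verify expression, and check new hits for stickiness using bait point mutants.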